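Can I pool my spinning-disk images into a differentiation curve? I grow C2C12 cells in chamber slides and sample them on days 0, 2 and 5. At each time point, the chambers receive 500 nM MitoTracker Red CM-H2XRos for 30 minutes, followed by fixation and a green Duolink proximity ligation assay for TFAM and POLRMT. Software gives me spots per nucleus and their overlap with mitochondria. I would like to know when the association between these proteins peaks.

Images like yours arise when one chamber does two jobs: the living cells take up a dye to mark mitochondria, and the spots are later developed in those same cells. That loading can reduce the number of spots detected, whichever microscope you use. Uptake also depends on membrane potential, which can change during differentiation, so an uneven loss could move your peak. Build the curve from chambers without MitoTracker.

1. Seed parallel counting and localization chambers for every day and independent experiment. Include dye-free negative controls with primary antibody omitted and, ideally, cells lacking one target.

2. Load only the localization chambers, while the cells are alive. Your present dose can leave enough spots to show where they lie.

3. Fix both sets in 4% paraformaldehyde and permeabilize with 0.1% Triton X-100. Run them together through blocking, overnight primaries, PLUS and MINUS probes, ligation and amplification, and mount with DAPI.

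4. Image the counting chambers through the full cell depth. Make maximum projections, apply a common threshold based on the negatives, and divide spots by nuclei. Keep calling this spots per nucleus, because myotubes are multinucleated.

5. Assess overlap in single planes from the stained chambers, as projections can superimpose unrelated objects. Exclude these chambers from the curve.

6. Measure mitochondrial volume in the stained chambers or, if potential changes, area by immunofluorescence in additional ones. If content shifts, also plot mean dye-free spots per nucleus divided by mean content per nucleus.

Evidence for this interference is sparse, and there is no factor with which to repair your existing counts. To test it, image stained and unstained chambers identically on each day. Fractional loss is 1 − (stained count ÷ unstained count), with both expressed per nucleus. Use one chamber for both jobs only if that loss is similar across days and small beside the change you are studying.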